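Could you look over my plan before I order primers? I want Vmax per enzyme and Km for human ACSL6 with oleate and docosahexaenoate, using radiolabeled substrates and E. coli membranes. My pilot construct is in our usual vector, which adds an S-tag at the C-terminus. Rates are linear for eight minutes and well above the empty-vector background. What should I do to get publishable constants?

Change the construct first. A short C-terminal tag can leave ACSL6 about tenfold less active per enzyme than an N-terminal tag, probably by hindering closure of the catalytic site. The weakened enzyme still gives linear rates, so your pilot cannot reveal the loss.

1. Encode a start codon, hexahistidine, a short linker and full-length ACSL6, with a stop immediately after the last native residue.
2. Express this, untagged ACSL6, your pilot construct and empty vector in separate cultures.
3. Quantify with one anti-ACSL6 antibody, adding the bands near 70 and 140 kDa.
4. Assay near 0.1 mM Triton X-100, titrate ATP within 1–20 mM and keep conversion below 20%.
5. Calculate (sample rate − empty-vector rate) / ACSL6 amount, then fit Vmax and Km for each fatty acid.

The evidence for the penalty is narrow and results vary among labs, so let your own comparison establish its size. Report the untagged constants if the tagged ones differ. Matching a published value proves little if that enzyme also carried a C-terminal tag.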